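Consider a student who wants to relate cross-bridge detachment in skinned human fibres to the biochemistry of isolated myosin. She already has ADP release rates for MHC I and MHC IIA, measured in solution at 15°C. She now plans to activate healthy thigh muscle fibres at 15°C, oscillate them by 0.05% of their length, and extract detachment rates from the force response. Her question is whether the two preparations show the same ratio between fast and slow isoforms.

The bath temperature should follow from the question. A cool bath causes trouble when the aim is to describe muscle at body temperature and the investigator cools only to spare the fast fibres. Responses to metabolites can change direction with temperature, and the protection is often unnecessary. Given glutaraldehyde-fixed ends, an initial activation at 15°C and tiny length changes, roughly 95% of either type can be expected to remain usable through three minutes at 37°C.

Here the reference measurements were made at 15°C, and nothing is being extrapolated to the body. The student's plan is correct. Warming the fibres would confound the difference between preparations with a difference in temperature.

She should hold the bath at 15°C and match pH and ionic strength as closely as practical. She should then record the frequency response at plateau tension, fit the complex modulus, and discard fibres that fit poorly or lose over 10% of their tension. After typing them on gels, she can compare the two fast-to-slow ratios with their confidence intervals.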